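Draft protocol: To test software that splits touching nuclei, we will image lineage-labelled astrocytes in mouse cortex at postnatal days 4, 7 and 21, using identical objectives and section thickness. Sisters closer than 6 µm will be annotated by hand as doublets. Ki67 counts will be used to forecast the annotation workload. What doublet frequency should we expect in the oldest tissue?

Comments: The forecast predicts an accumulation from its input alone. Accumulations also depend on losses, and can hold steady when input and loss fall together. Losses similarly confuse measurements in amyloid-treated microglia, where cytosolic cytochrome c misreports mitochondrial leakage, probably because cells export it in vesicles.

Here Ki67 tracks the input, but nothing tracks the separation of sisters. The forecast would underestimate late doublets severalfold and leave too little annotation time.

Expect about 20% of labelled astrocytes in doublets at every age, despite almost no proliferation at day 21. Maturing sisters move apart less, and many appear to remain paired, so doublets are no reliable sign of recent division.

1. Budget for roughly ten doublets per 100 labelled astrocytes at each age.
2. Confirm this in pilot stacks, measuring distances in three dimensions.
3. Label the annotations "apposed sisters", and report proliferation separately from Ki67.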